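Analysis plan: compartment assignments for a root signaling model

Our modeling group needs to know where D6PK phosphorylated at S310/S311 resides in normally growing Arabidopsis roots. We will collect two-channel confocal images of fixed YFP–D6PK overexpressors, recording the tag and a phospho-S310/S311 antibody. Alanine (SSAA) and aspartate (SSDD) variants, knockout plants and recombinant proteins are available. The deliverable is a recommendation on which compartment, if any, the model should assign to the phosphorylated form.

In these roots, the antibody signal does not simply follow the amount of tagged protein. Untreated wild-type D6PK is unstained at the plasma membrane, SSDD stains there, and internalized wild type stains after brefeldin A (BFA). Untreated images alone could therefore lead us to discard a working antibody or to model D6PK as unphosphorylated. We will proceed in five steps.

1. The central comparison will be wild-type YFP–D6PK given 10 µM BFA for 30 minutes against a mock control. Using matched imaging settings, we will measure antibody–tag correlation for each root. We expect clear internal staining, with the correlation rising from moderate to strong.

2. We will give d6pk d6pkl1 d6pkl2 seedlings the same treatment. They lack the target and the relatives sharing its epitope, and should gain no cytosolic signal.

3. We will blot wild-type GST–D6PK, which comes from E. coli already phosphorylated, beside λ-phosphatase-treated protein, SSAA and SSDD. Phosphatase should strongly reduce the signal, SSAA should be negative, and SSDD should be recognized. We will then stain SSDD roots as evidence of detection only.

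4. We will accept the run if binding depends on phosphate, treated wild type gains internal staining that follows YFP, and the treated knockout gains none. Neither blank wild-type membranes nor stained SSDD membranes will count against it.

5. Acceptance will not establish the normal location. BFA may trap a short-lived internal pool, but that is unproven, and phosphorylation could arise during treatment. We will therefore prepare membrane and soluble fractions from mock- and BFA-treated samples with phosphatase inhibitors, and probe them for both phosphosite and tag.

If a phosphatase-sensitive band is present without BFA, we will give the modelers the fraction containing it. Otherwise, we will report staining after BFA only and leave the resting compartment unassigned.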